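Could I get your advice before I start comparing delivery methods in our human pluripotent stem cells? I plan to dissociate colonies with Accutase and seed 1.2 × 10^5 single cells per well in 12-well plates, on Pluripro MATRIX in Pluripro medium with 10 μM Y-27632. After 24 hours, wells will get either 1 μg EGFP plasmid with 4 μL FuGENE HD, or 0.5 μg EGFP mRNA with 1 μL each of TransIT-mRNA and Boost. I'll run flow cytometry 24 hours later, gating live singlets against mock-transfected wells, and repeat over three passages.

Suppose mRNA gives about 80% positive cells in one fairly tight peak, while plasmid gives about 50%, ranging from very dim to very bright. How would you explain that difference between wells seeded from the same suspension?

Since the cells start out alike, I look at what each cargo must do. The mRNA only needs to reach the cytoplasm, where many copies are translated, averaging out some randomness. Plasmid must also enter the nucleus, largely during mitosis, and then be transcribed. The number of copies that arrive varies widely, as does their timing, and each can produce many transcripts.

I wonder whether selective toxicity could create the pattern, since live gating hides lost cells. But going from 80% to 50% positive would require losing about three quarters of the positive cells while sparing the negatives. That should be obvious in the wells, and it would not readily explain the very bright survivors. Timing probably contributes a little, because mRNA expression is near its peak at 24 hours while plasmid expression may still be rising.

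I would read this as the expected consequence of the plasmid's extra nuclear entry and transcription steps. Most cells translate mRNA promptly and fairly evenly, whereas plasmid gives negative cells with no active nuclear copies, dim cells with few or late copies, and bright cells with many early ones. No difference between the seeded populations is needed, although the exact percentages reflect each reagent and dose as well as its cargo.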